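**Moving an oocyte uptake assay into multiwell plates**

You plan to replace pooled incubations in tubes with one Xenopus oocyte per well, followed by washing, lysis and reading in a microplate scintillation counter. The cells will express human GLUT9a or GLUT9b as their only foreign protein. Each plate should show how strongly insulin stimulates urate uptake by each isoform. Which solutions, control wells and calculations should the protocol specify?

Insulin's measured effect on GLUT9 urate uptake depends on external K⁺ when oocytes use their endogenous receptor. GLUT9a uptake climbs to about three times its untreated level if K⁺ is absent, but shows no detectable rise in standard ND96. Filling the plate with ND96 therefore makes a responsive isoform look inert, and puts GLUT9b first by fold change, the reverse of the order without K⁺. A different counter does not alter this.

**Procedure**

1. Maintain the oocytes in ND96 while the protein is expressed. Long periods without K⁺ deplete their ion gradients.
2. Prepare an assay solution containing 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES. Bring it to pH 7.4 with NaOH, since KOH would put K⁺ back.
3. Rinse the cells in this solution before loading, so that little ND96 is carried into the small wells. **Use it for both the insulin incubation and the urate incubation.** This choice has the greatest effect on the outcome.
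4. Assign replicate wells to GLUT9a, GLUT9b and water-injected cells, each with and without 1 μM insulin. Hold the plate near 25°C.
5. Add labeled urate for a period within the linear range of uptake, then wash, lyse and count.
6. Subtract the mean of the corresponding water-injected wells. With corrected insulin uptake I and corrected basal uptake B, calculate I/B and I − B.

**Reading the plate**

Expect untreated GLUT9b wells to show almost triple the uptake of untreated GLUT9a wells, although the two are similar in ND96. This unphysiological solution moves their baselines by different amounts, so the gap alone is no reason to suspect your injections. It does mean that ratios give an incomplete comparison. Set up the analysis sheet to report the buffer, the absolute increment and the fold change for every plate.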